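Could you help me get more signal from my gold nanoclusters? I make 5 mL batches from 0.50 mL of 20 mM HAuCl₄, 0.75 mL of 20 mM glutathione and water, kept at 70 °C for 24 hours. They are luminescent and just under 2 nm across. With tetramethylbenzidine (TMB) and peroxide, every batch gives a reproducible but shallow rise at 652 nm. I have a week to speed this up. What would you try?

Most people would spend the week adjusting TMB and peroxide, but that cannot repair activity lost during synthesis. Your clusters are forming at around pH 2. Forming them at pH 10 should raise the rate something like 30 times, with little change in size or ligand content.

On Monday, set up two vials with your usual reagent amounts. Make one as before. In the other, use 3.68 mL of water and add 70 µL of 1 M NaOH last. Make sure it reads about pH 10 before both go on the heat for 24 hours.

On Tuesday, wash each three times into phosphate-buffered saline on 10 kDa filters, then filter at 0.22 µm.

On Wednesday, match their gold concentrations and measure initial slopes in TMB with 1 M peroxide, subtracting a no-cluster blank. Keep this reaction near pH 3 for both, and choose by rate even if the faster batch glows less.

Save the remaining days for trying several NaOH doses, since the evidence is still slim and pH 10 may not be the best value.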